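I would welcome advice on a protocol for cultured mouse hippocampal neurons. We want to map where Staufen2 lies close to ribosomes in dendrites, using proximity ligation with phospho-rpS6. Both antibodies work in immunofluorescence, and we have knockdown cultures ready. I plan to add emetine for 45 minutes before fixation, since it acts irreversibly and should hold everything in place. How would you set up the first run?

Replace the emetine with cycloheximide at 100 µg/ml for 15 minutes at 37 °C, and fix promptly beside a vehicle control. An irreversible block holds ribosomes on mRNA, but a partner that needs ongoing translation may leave. Your map could then miss real sites.

Using knockdown neurons as background, calculate (treated − background)/(vehicle − background) from dots per cell. Blot sister cultures for phosphorylated and total eIF2α, since harsh treatment can raise this marker of initiation arrest. Proceed if retention is near one and phosphorylation stays at baseline. If either check fails, use less drug, less time or fixation alone. Also measure Staufen2 and phosphorylated and total rpS6, whose abundance influences counts.

To ask whether the association needs translation, give separate cultures puromycin or cycloheximide at 200 µg/ml for one hour. Expect markedly fewer dots if it does. Confirm on sucrose gradients that Staufen2 accompanies polysomes after mild cycloheximide and shifts away after puromycin.

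This guidance comes from one protein in non-neuronal cells. A very brief emetine pulse might work, but would need the same checks.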